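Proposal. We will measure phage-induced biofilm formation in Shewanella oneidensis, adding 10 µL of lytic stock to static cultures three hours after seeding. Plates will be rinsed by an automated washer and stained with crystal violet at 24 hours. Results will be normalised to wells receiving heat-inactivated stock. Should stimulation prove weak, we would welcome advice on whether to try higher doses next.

Review. Uneven hand rinsing, the customary objection to this assay, is avoided by the washer.

My concern is that a mock treatment supplies the sole baseline. Mock treatments can reproduce part of the real effect, which then drops out of the comparison. Sham sutures around rats' eyes, for instance, can cause the very pressure rise they are meant to lack, probably through gradual tightening. If the heated stock is similarly active, the authors could mistake good stimulation for an inadequate dose.

Heat-inactivated stock can increase biofilm in this species, for reasons still unknown, making gains look smaller and losses larger. As laboratories' findings are mixed, the authors should test for this before escalating the dose. They should add wells receiving 10 µL of plain medium at three hours, normalise all blank-corrected readings to those, and report the heated stock's effect alongside that of live phage.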